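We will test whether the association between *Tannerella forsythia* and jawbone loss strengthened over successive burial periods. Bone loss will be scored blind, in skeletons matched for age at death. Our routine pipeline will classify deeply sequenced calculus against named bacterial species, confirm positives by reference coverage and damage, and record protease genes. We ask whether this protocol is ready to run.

Age at death is the usual objection to a study of bone loss, and the matching deals with it.

I would hold the protocol back for another reason. It uses one label across centuries without fixing what the label includes. When the membership of a sample drifts, the trend leans toward the properties of the incoming members. Ship-based plankton surveys can even record cooling within a warming region, possibly because their routes wander into colder water.

Here, a positive result includes any unlisted species whose nearest database relative is *T. forsythia*. If early positives include more of such an organism, the association will be measured for different bacteria in different periods. Its direction of error depends on how each relates to disease, but missing proteases in early burials would invite a false story of rising virulence.

The organism to allow for is *Candidatus* Tannerella abscondita. This sister species often occurs in ancient calculus, maps convincingly to *T. forsythia*, and lacks prtH and forsylisin, though that does not prove it harmless. Neither coverage nor damage establishes which species you have. Add separate assembly and binning for every sample, retaining genomes with at least 50% completeness and under 10% contamination. Cluster these with a genus-wide collection at 95% average nucleotide identity before selecting references. Treat assignments of unassembled samples as provisional, and test the association with bone loss for each species separately.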